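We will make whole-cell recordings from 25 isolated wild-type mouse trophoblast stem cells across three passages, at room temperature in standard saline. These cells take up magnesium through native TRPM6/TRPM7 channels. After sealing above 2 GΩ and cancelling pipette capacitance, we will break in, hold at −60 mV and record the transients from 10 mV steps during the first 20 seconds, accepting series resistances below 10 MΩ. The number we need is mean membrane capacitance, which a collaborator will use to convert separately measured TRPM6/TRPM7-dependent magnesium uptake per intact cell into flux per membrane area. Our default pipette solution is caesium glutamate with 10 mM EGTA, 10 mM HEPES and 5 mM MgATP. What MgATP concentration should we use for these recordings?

The reason to reconsider MgATP is that intracellular magnesium and Mg-nucleotides inhibit TRPM7 and can restrain TRPM6/TRPM7 currents. If I wanted to record those currents, I would probably lower it and wait for them to develop. Here, though, uptake is measured separately in intact cells, and my recording supplies only the membrane area. Capacitance comes from the bilayer and is essentially the same whether the channels are open or shut.

Could MgATP still affect the estimate through membrane conductance? The transient analysis works best when membrane resistance greatly exceeds series resistance. At my 10 MΩ limit, an assumed membrane resistance of 1 GΩ would give about a 2% underestimate from simple charge integration, and 500 MΩ would give about 4%. The standard calculation using the steady current corrects for that anyway. TRPM6/TRPM7 should pass little inward current at −60 mV with external divalents present, and caesium reduces potassium currents. Removing MgATP would, if anything, encourage a conductance that I don't need.

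Could the solution change the area itself? ATP and calcium influence exocytosis and endocytosis, and an osmotic mismatch can swell a cell over minutes. But I am measuring within 20 seconds of break-in, at room temperature, while dialysis is still incomplete. That leaves little time for trafficking to shift the total area, and EGTA will limit calcium-triggered fusion as it enters. I have no reason to expect another MgATP concentration to preserve the original area better.

Next I need the transient to be resolvable and to come from one cell. For an illustrative 10 to 20 pF cell at 10 MΩ, the time constant is 100 to 200 µs, which an ordinary patch amplifier handles. Pipette capacitance is cancelled, and isolated cells have no coupled neighbours to inflate the reading. Capacitance includes folds and microvilli, which is appropriate for flux per membrane area. The usual conversion of about 1 µF/cm² is approximate, but changing MgATP would not improve it.

So the channels' sensitivity to MgATP has no meaningful route into the number my collaborator needs. I will keep the default 5 mM MgATP and make the recordings as planned.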